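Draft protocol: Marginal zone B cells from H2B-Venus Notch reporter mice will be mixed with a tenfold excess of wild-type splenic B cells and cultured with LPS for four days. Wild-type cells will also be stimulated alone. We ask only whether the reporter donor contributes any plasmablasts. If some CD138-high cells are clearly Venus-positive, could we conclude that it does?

Comments: This follows a label through differentiation, during which cells may lose it and escape detection. With H2B-Venus, CD138-high cells are more often dim even at matched divisions, and about half of marginal zone cells start dim. Some donor plasmablasts may well be missed.

That would matter if dim cells were being interpreted or the contribution quantified. Your conclusion rests on positive cells, and dimming cannot make a wild-type cell express Venus. The inference holds, so proceed as drafted.

1. Gate live, single, CD138-high cells.
2. Set the Venus threshold on the same population in the wild-type culture.
3. Report a clear population above it as donor-derived plasmablasts.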